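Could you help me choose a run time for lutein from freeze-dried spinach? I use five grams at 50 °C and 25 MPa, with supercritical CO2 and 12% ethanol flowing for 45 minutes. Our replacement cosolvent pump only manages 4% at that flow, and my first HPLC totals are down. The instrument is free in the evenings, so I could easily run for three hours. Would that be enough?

It depends on where the 4% curve levels off. Less ethanol sometimes just delays the product and sometimes lowers the plateau, in which case your evening would buy very little. The literature is divided, so let your spinach settle it.

Run both mixtures for three hours, borrowing a pump for the 12% reference. Change collectors at 15, 30, 45, 90, 135 and 180 minutes, and make sure your standards cover the faintest samples.

Add up lutein per gram of spinach and plot it against F = flow × time / sample mass. Fit Y = A × (1 − exp(−kF)) to each run. Above all, leave the plateau A free to differ, along with the rate constant k. Tying the plateaus together guarantees a prediction that you will eventually catch up.

Now look at the 4% run beyond 45 minutes. If it climbs toward the reference, choose the time that meets your target. If it flattens well below, confirm that 12% releases more from the leftovers. Then test higher pressures and different temperatures together to find a better plateau.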